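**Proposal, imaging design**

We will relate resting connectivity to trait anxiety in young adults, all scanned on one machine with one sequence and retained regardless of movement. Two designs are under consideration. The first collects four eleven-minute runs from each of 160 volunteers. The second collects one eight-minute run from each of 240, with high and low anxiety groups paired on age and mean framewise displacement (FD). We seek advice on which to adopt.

**Review**

Scanner differences are the customary objection, but a single machine and sequence dispose of that.

My concern is the reliance on pairing by an average. Matching equalizes the quantity matched, and a fluctuating disturbance has other properties that remain free to vary. Those properties can confound a comparison, and they often take a longer record to measure than the mean does.

An anxious volunteer with constant fine jitter could be paired with a calm one who jerks twice. If such styles follow anxiety, they could strengthen or weaken its apparent relation to connectivity. The second design would struggle to reveal this, because spectral and persistence measures of motion are noisy in a single short run.

I favour the first design, despite its smaller sample, provided the analysis uses the longer traces. Mean FD is an incomplete account of head motion, whose spikiness, spectrum and autocorrelation vary reproducibly between people. Compute these features and the magnitude measures for each run, average over all four, standardize, and derive principal components. Test anxiety against both the features and the components. Enter about five components as covariates, without discarding one merely for explaining little variance. Add further ones until the features fail to predict residual connectivity in a permutation test, and report the anxiety effect under both this adjustment and mean FD alone.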